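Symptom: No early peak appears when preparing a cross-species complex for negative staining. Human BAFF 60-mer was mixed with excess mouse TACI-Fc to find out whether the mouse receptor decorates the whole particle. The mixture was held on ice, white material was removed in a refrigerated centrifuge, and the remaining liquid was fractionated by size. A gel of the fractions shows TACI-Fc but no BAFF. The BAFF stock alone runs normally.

A multivalent complex can be insoluble in the cold while its particles remain intact. BAFF 60-mer bound to atacicept, a human TACI-Fc, drops out almost entirely on ice and goes back into solution at room temperature. The white material may therefore be usable complex, and ordering a monomeric receptor now would be premature.

Check: This behaviour is not established for the mouse fusion. Move a small portion of mixture from ice to the bench and see whether it clears.

Remedy: If it does, recover the cold pellet and dissolve it at room temperature in 20 mM HEPES pH 8.2, 130 mM NaCl. From then on, nothing should be refrigerated, including the centrifuge, sizing column, buffer and fractions. Collect the material eluting before free receptor, dilute to about 20 µg/ml and apply 2% uranyl formate.

Verification: Look for both proteins by SDS-PAGE and for individual particles larger than undecorated BAFF, since early elution alone does not rule out clumps.

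If warming has no effect: Lower the concentration, raise the receptor excess or use a monovalent binder.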